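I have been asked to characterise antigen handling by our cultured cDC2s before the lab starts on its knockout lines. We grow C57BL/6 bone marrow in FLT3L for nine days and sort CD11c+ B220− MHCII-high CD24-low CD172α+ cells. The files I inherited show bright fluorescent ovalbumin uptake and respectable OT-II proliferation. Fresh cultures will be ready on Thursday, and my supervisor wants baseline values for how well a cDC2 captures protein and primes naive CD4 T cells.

Before reusing that gate, I need to know whether the same cells produced both readouts. They probably did not. In FLT3L cultures, half or more of the gate can be CD115+ CX3CR1+ DC-lineage precursors, which capture antigen avidly but prime poorly. A pooled baseline would put cDC2 uptake too high and priming per cell too low. Tightening the MHCII gate or checking Zbtb46 will not help me, since precursors express both.

The essential change is to sort cDC2s as CD115− CX3CR1−. Here is my plan for Thursday.

1. I will stain for viability, CD11c, B220, MHCII, CD24, CD172α, CD115, CX3CR1 and CD83, leaving a channel for ovalbumin. Staining stays cold because CD115 is labile.
2. I will apply the inherited gate to live singlets, then plot CD115 against CX3CR1 using fluorescence-minus-one boundaries.
3. I will collect double negatives as cDC2s and double positives as a comparator. Only then will I split cDC2s into CD83− immature and CD83+ mature cells, because precursors also lack CD83.
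4. For uptake, I will give an aliquot fluorescent ovalbumin for one hour at 37°C and 4°C before staining, and read each subset separately.
5. For priming, I will pulse the culture with 100 µg/mL ovalbumin for 30 minutes, wash, sort, and titrate each subset against 25,000 naive OT-II cells for three to five days. I will track survival, since precursor death may contribute to weak priming.
6. I will record subset frequencies for every culture. The estimate of half comes from one laboratory, so I need our own.

I expect the cDC2s to show modest uptake, prime strongly and form clusters with dendrites overnight. A dimmer ovalbumin signal will be no reason to reject the sort. Meanwhile, I am relabelling the old files "cDC2-gated cells".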